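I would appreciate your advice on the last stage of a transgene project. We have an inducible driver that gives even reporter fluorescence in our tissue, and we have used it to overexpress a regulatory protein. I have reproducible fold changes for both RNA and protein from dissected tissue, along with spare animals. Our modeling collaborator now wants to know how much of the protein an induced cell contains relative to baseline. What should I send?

Use the spare animals before sending a number. Your reporter maps driver activity, but the regulator could be accumulating in just a minority of those cells. Extracts would conceal this, understating the responders and overstating everyone else.

Repeat the induction at the same age, dose and duration, and immunostain the regulator alongside uninduced controls. Find all cells by an independent nuclear stain, then quantify their signal above background without saturation.

A shift shared by the whole population means that you can send the bulk protein ratio, B. If only some cells exceed a threshold based on the controls, record that proportion, f, for each animal. Their mean level is R = 1 + (B − 1)/f, provided the others stay at baseline and cells are alike in size and starting level. When half respond, their increase is twice the bulk increase.

Send f and R with bootstrap intervals and their sensitivity to the threshold. Ask your collaborator to simulate both groups and average the outputs by cell fraction, since a mean input cannot predict a nonlinear response.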